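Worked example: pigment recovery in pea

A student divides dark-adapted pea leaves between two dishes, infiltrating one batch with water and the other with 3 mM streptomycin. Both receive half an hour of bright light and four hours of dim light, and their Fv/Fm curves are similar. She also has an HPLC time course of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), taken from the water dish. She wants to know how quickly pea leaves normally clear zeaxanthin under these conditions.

Caution is needed when pigments come from leaves containing streptomycin. The drug can slow zeaxanthin epoxidation, apparently indirectly, even though the epoxidase is nuclear-encoded and Fv/Fm matches the controls. These pigments, however, came from leaves given only water, and the question concerns only such leaves. The ordinary analysis therefore applies.

For each sample, calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z). Plot the replicate means against time in dim light, and report the decline as normal recovery. No correction or further control is required.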